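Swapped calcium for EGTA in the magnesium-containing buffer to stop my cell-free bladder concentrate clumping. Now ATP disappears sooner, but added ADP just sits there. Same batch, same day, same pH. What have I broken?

Probably nothing is permanently broken. My best bet is the calcium removal itself. In soluble bladder nucleotidase mixtures, EGTA with magnesium can speed ATP breakdown while blocking ADP breakdown. This doesn't hold in every preparation and the mechanism is unsettled, so check it in yours. Three effects could contribute:

- The ADPase may depend on calcium, while the ATPase runs faster on magnesium without it. Restoring calcium should then reverse both changes.
- Dispersing the clumps may expose more ATPase, explaining the faster ATP loss but not the stalled ADP. If so, use less concentrate.
- EGTA may have stripped zinc from alkaline phosphatase, which also degrades ADP. Calcium alone may not rescue that.

Run ATP and ADP separately in the original buffer, magnesium alone, the EGTA buffer, and the EGTA buffer with calcium added back to 1 mM above the EGTA. Recheck pH, because calcium binding to EGTA releases protons.

If ADP breakdown works in magnesium alone, EGTA was removing a bound or trace metal, and omitting both it and calcium may solve everything. If it needs calcium, titrate from 0.05 to 0.5 mM to find a level that avoids clumping, rechecking both rates. If add-back fails, start from unexposed concentrate, or remove the EGTA and try about 10 µM zinc. Should clumping persist, keep the stock calcium-free and add calcium only to the diluted assay.

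Watch the products too. ADP accumulating from ATP can reflect faster production, slower removal or both. AMP may still form normally, because ENPP enzymes make it directly from ATP, so judge rescue by the ADP-only reaction.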